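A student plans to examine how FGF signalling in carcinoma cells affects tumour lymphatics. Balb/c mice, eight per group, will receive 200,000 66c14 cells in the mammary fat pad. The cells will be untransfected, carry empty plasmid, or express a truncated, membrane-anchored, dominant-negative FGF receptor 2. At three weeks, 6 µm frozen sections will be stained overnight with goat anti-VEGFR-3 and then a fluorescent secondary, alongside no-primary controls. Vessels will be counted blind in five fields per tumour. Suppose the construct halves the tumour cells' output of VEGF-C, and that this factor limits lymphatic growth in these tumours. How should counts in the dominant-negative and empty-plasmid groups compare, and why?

We can start by drawing the chain: the truncated receptor blocks FGF signalling in carcinoma cells, their VEGF-C output halves, and nearby lymphatic endothelium gets less stimulation. Because VEGF-C is limiting, we aren't on a saturated part of the response. Sprouting takes days, so three weeks gives a difference time to develop.

Could we be dimming the marker instead of losing vessels? FGF signalling can support endothelial VEGFR-3 expression, but our construct is anchored in tumour cell membranes, and the host endothelium keeps its normal receptors. The construct might mop up some local FGF, and lower VEGF-C might modestly reduce VEGFR-3 expression. However, we are counting vessels, so they would have to fade into the background to be missed. If overnight staining puts them at roughly five to ten times background, even a twofold dimming leaves most visible. Substantial undercounting is therefore unlikely.

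We should also ask what else stains. VEGFR-3 can appear on angiogenic blood vessels and some macrophages. Requiring a vessel shape excludes most macrophages, but blood vessels could dilute the difference. As an illustration, if they made up a third of control counts and stayed constant, a 50% lymphatic loss would read as a 33% drop. Hiding the effect would require them to dominate the counts, and reversing it would require them to increase, which less FGF signalling and less VEGF-C give us no reason to expect. A podoplanin or LYVE-1 co-stain would sharpen the estimate.

We should therefore see fewer VEGFR-3-positive vessels per field in dominant-negative tumours than in empty-plasmid tumours, which should resemble untransfected ones. The reason is that reduced tumour-derived VEGF-C drives less lymphatic growth. The drop needn't be exactly half, since stromal cells also supply VEGF-C, some vessels predate the tumour, and the response need not be linear.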